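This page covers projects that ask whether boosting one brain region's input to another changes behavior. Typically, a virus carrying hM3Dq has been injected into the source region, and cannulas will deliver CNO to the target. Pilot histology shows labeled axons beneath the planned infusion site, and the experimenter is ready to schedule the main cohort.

Going straight to behavior could mislabel inhibition as activation. Terminal hM3Dq can cut transmission, by roughly a third at rat ventromedial prefrontal synapses in amygdala slices.

1. Check your own projection, because the evidence is slight and differs among laboratories.
2. Co-express channelrhodopsin and prepare slices without source cell bodies to isolate terminal effects.
3. Compare light-evoked currents before and during 10 μM CNO with a two-sided test, since either direction is possible.
4. Repeat without hM3Dq to exclude effects of CNO itself.
5. Claim activation only if currents increase, since expression and c-Fos cannot measure release.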